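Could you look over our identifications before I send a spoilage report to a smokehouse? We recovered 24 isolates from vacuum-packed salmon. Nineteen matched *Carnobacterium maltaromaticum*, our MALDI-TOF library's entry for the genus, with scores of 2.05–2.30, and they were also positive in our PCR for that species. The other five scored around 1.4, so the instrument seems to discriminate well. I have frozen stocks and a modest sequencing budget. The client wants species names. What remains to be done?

Your nineteen matches establish only the genus so far. A close sister species shares many protein peaks with *C. maltaromaticum* and can exceed 2.0 when it has no entry of its own to compete for the match. It may share the primer sites too. The five low scores show that dissimilar organisms fail, which tells you nothing about very similar ones.

1. Compare the library's contents with the described species. Since close relatives are missing, write "*Carnobacterium* sp." and put the presumptive species in a note. This is the most important change to your report. Leave the five low scorers unidentified for now.

2. Sequence almost the entire 16S gene, including its variable beginning, and compare it with type strains. Avoid a 97% or 98% cutoff, which can merge sister species.

3. Align and concatenate housekeeping genes such as *groEL*, *recA* and *gyrB*, after checking that they resolve this genus. Build a bootstrapped maximum-likelihood tree with type strains and several confirmed isolates. Name an isolate only if it sits inside a species cluster. A well-supported branch next door may be a different species.

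4. For uncertain isolates, sequence the genome and calculate average nucleotide identity against the type strain in both directions. The boundary is 95–96%. Keep "sp." if no type strain matches.

5. Add spectra from confirmed strains to the library. Before resuming routine species calls, make sure that the nearest relative separates, looking at a spectral dendrogram as well as the scores.

Do not spend the budget on biochemical panels or G+C content, which are unreliable for confirming close species.

Your original names may well prove right. Evidence for this error is thin and laboratories report mixed experiences, so use step 5 to see whether it affects you. If the client can accept genus names, you may not need to sequence the nineteen.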